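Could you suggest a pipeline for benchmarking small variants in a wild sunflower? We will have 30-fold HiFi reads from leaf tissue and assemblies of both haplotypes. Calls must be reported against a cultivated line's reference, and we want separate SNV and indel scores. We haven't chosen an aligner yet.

You will be detecting departures from a baseline that may describe your material incompletely. Whatever the baseline omits can then register as a finding. In crystallographic screens, for instance, protein loops that stray from the average structure get flagged as bound compounds.

Your baseline is the cultivar. Reads from repeats found only in the wild plant may attach to similar copies, with high mapping quality and inside trusted regions, giving you too many SNVs. In maize this can be a greater handicap than polyploidy is in other crops. In sunflower I can only suspect it.

Begin with minimap2 and compare Winnowmap2 against it. Despite their equal showing in humans, the little evidence from divergent plants gives Winnowmap2 lower F1. Build your truth set from regions where both haplotypes align one-to-one, and call with GATK as diploid. Then simulate 10-fold and 30-fold reads from your assemblies. Run them unfiltered, and again keeping only those drawn mostly from the one-to-one regions. A clear rise in precision would implicate reads with no proper destination.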